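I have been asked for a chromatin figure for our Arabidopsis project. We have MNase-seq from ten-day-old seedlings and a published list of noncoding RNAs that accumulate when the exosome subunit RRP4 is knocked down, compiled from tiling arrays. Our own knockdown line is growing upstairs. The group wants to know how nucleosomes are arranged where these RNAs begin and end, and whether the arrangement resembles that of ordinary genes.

The natural first move is to average occupancy over every listed locus. But these RNAs belong together only because they respond to the knockdown, and I haven't seen them do that in our seedlings. If a minority are ordinary transcripts with deep nucleosome gaps, they could put a dip into an otherwise flat curve. So I need to retest each entry first.

I'll get replicated, strand-specific RNA-seq from control and knockdown seedlings grown like the MNase material, scale coverage per ten million mapped reads, and average the replicates. At each base I'll take (knockdown + 1)/(control + 1). A sustained rise of about twofold confirms an entry, and I'll try neighbouring thresholds too.

Time permitting, I'll also segment that ratio with a hidden Markov model that prefers long runs. I'll remove snRNAs, snoRNAs, rRNAs and transgene artefacts, join same-strand pieces within 450 bp, and discard calls under 100 nucleotides or in the bottom third of nonzero knockdown coverage. Overlap of at least 25% of either length counts as a match to the list. Those are yeast settings, so I should check the gap by RT-PCR.

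Next I'll compare coverage and fold change between passes and failures. Well-covered entries that don't rise probably don't belong, although another nuclease might degrade them. Faint ones stay undecided.

The figure needs separate curves for the whole list, the confirmed entries and the unconfirmed entries, in unscaled 500 bp windows around each end, beside coding genes and stable noncoding RNAs. My description will come from the confirmed curve. Anything concentrated in the failures stays out of it, and anything that survives gets checked against neighbouring genes and MNase bias.

Finally, I'll compare boundaries with independently mapped ends, and try another accession if available. Ragged ends can smear a real gap, so flatness would only mean no well-defined depleted region.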